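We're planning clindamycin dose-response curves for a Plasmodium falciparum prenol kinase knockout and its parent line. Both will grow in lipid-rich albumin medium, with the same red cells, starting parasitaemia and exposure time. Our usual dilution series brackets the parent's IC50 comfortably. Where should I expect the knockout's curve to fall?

Best answer. You're removing a backup route during drug treatment, which can expose an effect that was being cushioned. Cells missing one chaperone, for example, can keep making a trace of a surface sugar, probably through a related chaperone, until that goes too.

With fosmidomycin, this matters. The kinase lets parasites use lipid from 10% plasma, probably geranylgeraniol, so delipidation drops the IC50 around threefold. Some salvage continues even then, and in albumin medium too.

But a shift requires that salvage appreciably protect against the drug being tested. Yours is clindamycin in albumin medium, where losing this kinase makes no detectable difference to sensitivity. Expect similar curves, and use your usual series for both lines.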